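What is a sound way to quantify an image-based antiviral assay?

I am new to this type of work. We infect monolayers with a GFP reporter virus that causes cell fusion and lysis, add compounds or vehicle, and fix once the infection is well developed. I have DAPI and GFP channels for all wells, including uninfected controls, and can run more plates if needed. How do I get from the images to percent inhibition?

Best answer: The standard approach divides GFP-positive cells by total nuclei, but it misses infected cells that have stopped glowing. Dying syncytia can rapidly lose GFP and remain attached, so their nuclei enter the count as uninfected. Cell counts may look normal too. Because vehicle wells are usually furthest along, they probably lose the most signal, which makes good compounds look weak.

The main remedy is to detect syncytia independently of GFP.

1. Follow a pilot infection with GFP, brightfield and a death marker such as Annexin V. Fix later plates at the GFP peak or slightly earlier.
2. Identify nuclei in DAPI, allowing large clumps through your size filters.
3. Use uninfected wells to set a GFP threshold, then measure positive area.
4. Merge nearby nuclei, for example with SplitOrMergeObjects in CellProfiler, and call large clusters syncytia. Tune distance and size on hand-labelled examples, both bright and dark. Uninfected wells of matching density should yield almost none.
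5. Give nuclei, GFP area and syncytium count per imaged area for every well. Include cluster area, since merging can reduce the count as infection advances.
6. If you need one score, take the fraction of nuclei covered by either the GFP or syncytium mask, without double counting. Substitute DAPI area throughout if nuclei cannot be resolved.
7. Convert each infection measure to inhibition with 100 × (vehicle − treated) / (vehicle − uninfected), using same-plate control means.

Read the measures together. A known antiviral should reduce GFP and syncytia while keeping cells. Dim wells full of syncytia suggest late infection or quenching, whereas dim wells with few nuclei suggest toxicity or detachment. Include compound-only wells to catch drug-induced clumping.

The GFP loss is documented for one virus and cell line, and the size of the bias is uncertain. Validate the score by overlaying masks and measuring the dark share of syncytia in each condition. Detached cells cannot be recovered by this analysis.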